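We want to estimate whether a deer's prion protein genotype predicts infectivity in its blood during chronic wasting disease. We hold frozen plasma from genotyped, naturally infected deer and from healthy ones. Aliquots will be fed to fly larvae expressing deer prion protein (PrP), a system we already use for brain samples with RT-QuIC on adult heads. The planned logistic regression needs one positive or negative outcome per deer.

Take each outcome from PrP-dependent loss of climbing, supported by survival. The reason lies in how exposure becomes a measurement.

Infected brain gives these flies both detectable seeding and accelerated decline. Infected blood gives the decline without detectable seeding, perhaps because its prions are scarce or propagate differently. RT-QuIC outcomes could therefore all be negative, concealing any genotype effect.

1. Plasma might harm flies for unrelated reasons, so expose both PrP flies and non-PrP flies with the same driver. Include buffer, uninfected plasma and confirmed infected plasma, matching anticoagulant and storage. Brain-spiked plasma would only show that you can detect brain prions.
2. Dilute plasma 1:100 in buffered saline and add 250 microlitres to food holding third-instar larvae. Transfer emerging adults to clean food at 25 °C.
3. Repeatedly test three groups of 15 age-matched, mated females. At a fixed time after tapping down, count flies in fixed top and bottom zones. Calculate (N + top − bottom)/(2N), where N is all flies.
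4. All flies slow with age, so the signal is an excess rate of decline. Regress the index on age for each vial.
5. Record deaths three times weekly and compare with uninfected-plasma controls by log-rank test.
6. Assign a presumptive positive when decline is significantly steeper than with uninfected plasma in PrP flies alone. No effect in either line means not detected. Repeat if controls fail, climbing and survival conflict, or both lines suffer.
7. Corroborate by feeding head homogenate from 40-day-old flies to fresh PrP larvae. Transfer of the defect from PrP flies only argues against leftover inoculum.

No cutoff is validated, so fix the minimum slope difference and follow-up period with known donors, then check them on a separate blinded panel before fitting your regression. The evidence is thin and the toxic agent is not formally proved to be prions, so confirm positives independently in donor material.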